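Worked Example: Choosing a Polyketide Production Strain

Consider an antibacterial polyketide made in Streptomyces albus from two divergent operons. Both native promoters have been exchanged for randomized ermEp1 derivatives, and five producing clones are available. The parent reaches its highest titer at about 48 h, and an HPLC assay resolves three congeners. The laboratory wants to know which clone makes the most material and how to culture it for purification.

Begin by establishing each clone's production curve. Although the new promoters are called constitutive, product that normally appears near 12 h may not appear until about 24 h, and it may still be accumulating on day four. A comparison at 48 h would set the parent's peak against a clone's unfinished run.

Sample triplicate cultures of every strain at 12 h intervals, adding points between 12 and 30 h. Record dry biomass and all three congeners for 96 h or until the plateau, whichever is later. State onset as the span from the last negative sample to the first positive one, and assign harvests individually.

Next, assay a reporter fusion for each promoter under identical conditions:

Specific activity = (sample activity − promoterless activity) / dry biomass.

The curve's shape gives timing, its height gives strength, and comparing the two promoters indicates balance. Two strong promoters may enrich one congener while lowering the total, so choose by the product required.

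The expected delay rests on little evidence, and late transcription remains an unproven cause. Test it by measuring cluster RNA in the early samples.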